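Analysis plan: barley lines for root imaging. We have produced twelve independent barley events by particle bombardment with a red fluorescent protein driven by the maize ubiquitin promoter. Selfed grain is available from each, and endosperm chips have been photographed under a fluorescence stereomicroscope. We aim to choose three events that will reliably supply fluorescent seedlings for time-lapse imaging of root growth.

Events will be ranked on measured agreement between endosperm and root. Chip scores alone are insufficient because two tissues can inherit an insert without both expressing it. In bombarded wheat, endosperm overpredicts expressing seedlings by roughly a tenth, and occasional events give none, despite a constitutive promoter. That rate may not transfer to barley, so we will obtain our own.

For every event, including those with 3:1 chip counts, we will germinate numbered embryo halves from at least 30 bright grains and some dark ones. Among germinated grains with bright chips, a will count fluorescent roots and b dark roots. Agreement will be a/(a+b), and N bright grains that germinate should yield N × a/(a+b) usable seedlings. Where n bright grains all agree, we will report a 95% upper failure limit of about 3/n.

We will not pool events, since an average hides families that fail completely. The best three will be retained and rechecked next generation, and each seedling will be inspected for root fluorescence before imaging.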